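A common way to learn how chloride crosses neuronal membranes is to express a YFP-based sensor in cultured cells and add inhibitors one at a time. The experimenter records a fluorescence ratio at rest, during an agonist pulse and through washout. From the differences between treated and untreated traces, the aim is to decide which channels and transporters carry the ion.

Both chloride and protons quench YFP, so an apparent chloride rise has at least two possible sources. Choosing protons merely because a blocker was present assumes that less conductance means less entry.

However, chloride current is g × (Vm − ECl), where g is conductance, Vm is membrane potential and ECl is the reversal potential. Setting this current to zero and applying the Nernst equation at room temperature, in millivolts, gives

[Cl]in = [Cl]out × 10^(Vm/59).

Conductance has dropped out. Partial block slows the approach to equilibrium, but voltage determines where equilibrium lies. With 140 mM outside, it is about 9 mM at −70 mV and 13 mM at −60 mV. A depolarizing blocker can therefore raise chloride. The procedure follows, with steps 2 and 3 mattering most.

1. Because the drug may move the baseline, record in tetrodotoxin and matched vehicle, then add it alone. Allow several minutes to settle, report the shift, and reference evoked responses to the new level.
2. Because entry depends on external chloride, repeat at about 8 mM, using gluconate as the replacement. Disappearance supports influx, and persistence suggests pH or optical effects. Check with a pH indicator, as replacement can disturb pH.
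3. Because entry depends on voltage, record blocker, agonist and both in current clamp. If the agonist reaches an unchanged voltage, weaker excitation cannot explain a smaller response.
4. Obtain resting Vm and ECl with gramicidin patches. Entry requires Vm above ECl, which may never occur in immature or loaded neurons.
5. Try reproducing the rise with 20 mM potassium for one minute, remembering that this also weakens KCC2 extrusion.
6. Score baseline, peak and recovery separately across several blockers. None is specific, and impaired extrusion also elevates baselines.

The derivation shows what is possible, but direct evidence is sparse and magnitudes may differ in tissue. Test causation by applying the drug at fixed voltage.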